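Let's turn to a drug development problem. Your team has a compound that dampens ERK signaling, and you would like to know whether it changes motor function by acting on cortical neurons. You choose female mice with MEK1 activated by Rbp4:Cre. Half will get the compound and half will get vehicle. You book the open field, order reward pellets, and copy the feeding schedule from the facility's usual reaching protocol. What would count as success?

You might say that success means treated mice walk farther. But this driver also works in the liver, and these mutants have enlarged livers. Your compound could improve their general health without affecting a single neuron. The liver's part in their inactivity is untested, so call the outcome spontaneous activity, add a rotarod test, and save cortical claims for a brain-restricted manipulation.

Now look at that feeding schedule, because it could kill your animals. They can fall ill on the mild daily rationing that other mice tolerate, while a big liver may keep their weight looking respectable.

So check liver size and recombination first. Give them at least a week to discover sucrose pellets at home, two days to learn the chamber, and two days of shaping. Then take chow away for just two to four hours, test for five minutes once a day, and give it back. Do that in every group. With females you must pilot this, beginning at two hours. Look at their body condition daily, and if one sickens, stop fasting and get the vet.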